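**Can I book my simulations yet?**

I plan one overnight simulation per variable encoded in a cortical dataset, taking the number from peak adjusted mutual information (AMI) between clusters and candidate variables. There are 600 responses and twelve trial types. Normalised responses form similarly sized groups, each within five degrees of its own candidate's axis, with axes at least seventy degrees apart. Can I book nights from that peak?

**Best answer**

Counting groups as individuals fails when several pass for one, as when unseparated yeast cells found a single colony. Peak AMI can likewise undercount, probably because correlated variables and session drift make clusters overlap.

That requires groups to be broad relative to their spacing. Yours are ten degrees across at most, with at least sixty degrees of empty space between them. Nothing is close enough to blend, and omitting a variable would misassign a whole group.

Run the usual grid of cluster counts and variable subsets, set aside two-cluster solutions that merely reflect mirroring of the responses, take the maximum, and book one night per variable selected.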